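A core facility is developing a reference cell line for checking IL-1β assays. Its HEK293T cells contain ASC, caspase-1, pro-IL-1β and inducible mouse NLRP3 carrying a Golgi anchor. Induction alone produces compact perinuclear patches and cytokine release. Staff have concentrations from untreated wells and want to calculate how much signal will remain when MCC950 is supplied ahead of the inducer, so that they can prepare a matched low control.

Ordinarily one predicts percent remaining as 100/(1 + dose/IC50), borrowing the IC50 from nigericin-stimulated cells, but that constant depends on conformation. MCC950 stabilizes closed NACHT. If clustering makes closure unfavorable, the effective IC50 rises and the result approaches 100, regardless of intact sequence or early dosing.

Other mechanisms can still work. Measure 100 × treated/vehicle for MCC950, oridonin and CY-09, using doses that leave trimerized pyrin domains active. Inhibition by the alternatives, plus an inactive Walker A mutant, supports continued NACHT dependence. Loosening is inferred from limited macrophage evidence, so verify resistance here.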